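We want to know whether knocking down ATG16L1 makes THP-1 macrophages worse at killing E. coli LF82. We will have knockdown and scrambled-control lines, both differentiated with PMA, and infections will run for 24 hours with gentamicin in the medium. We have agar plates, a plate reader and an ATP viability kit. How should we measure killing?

Your design lets only one compartment keep its survivors, so think about what crosses its boundary. A population can be large because few members die or because few depart. Immunologists meet this when regulatory T cells suppress a response yet raise responder numbers in a lymph node, probably by delaying their exit.

For you, the node is the macrophage, and whatever departs is destroyed by gentamicin. If the knockdown reduces live exit, lysates will suggest a killing defect. If it increases exit, a real defect could vanish. I don't know that it does either, but normal ATP readings won't exclude ejection from individual cells.

Measure both sides in both lines. Lyse baseline wells after high-dose gentamicin. At 22 hours, wash the others twice and add antibiotic-free medium. At 24, plate the entire supernatant (S) and the lysate (L). Report L over baseline together with S/(S+L), and sample earlier windows too before attributing a difference to killing.

Don't trust the plate reader to exclude growth during collection, because it can miss early divisions. Incubate macrophage-free supernatant, plate it at intervals, and cut the window if colonies increase within two hours.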